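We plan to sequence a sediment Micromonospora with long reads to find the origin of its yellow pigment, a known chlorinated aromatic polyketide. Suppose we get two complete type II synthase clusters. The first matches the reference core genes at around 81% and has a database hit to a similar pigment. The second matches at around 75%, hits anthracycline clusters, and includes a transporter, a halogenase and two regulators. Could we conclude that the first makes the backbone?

Best answer: That inference identifies a product from the parts that its whole family shares. Similarity in those parts probably says more about lineage than about what is finally made, and a database hit resting on the same genes is hardly a second witness. Here, the synthase genes are the common equipment, whereas chlorination is distinctive. You could credit the wrong cluster, then invent a partnership to explain why the halogenase lies elsewhere.

In Streptomyces, the true producer can score lower throughout its core and lack the hit to a structural relative. Reports from other labs are mixed, and in Micromonospora this is only a suspicion.

Search the whole genome with characterized enzymes for your pigment's chlorination and other unusual features. If convincing, complete hits sit together in the second cluster alone, provisionally assign it the entire pigment. If both clusters have them, report the origin as unresolved. To settle it, see which cluster's expression follows pigment production, disrupt its ketosynthase, and check that the pigment is lost and returns on complementation.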